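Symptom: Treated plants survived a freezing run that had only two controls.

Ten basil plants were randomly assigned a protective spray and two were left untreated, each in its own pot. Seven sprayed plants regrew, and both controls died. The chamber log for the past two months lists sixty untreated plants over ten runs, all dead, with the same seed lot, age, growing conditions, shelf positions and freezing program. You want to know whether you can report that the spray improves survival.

A control group this small causes trouble when the belief that the stress kills everything is borrowed from another setup or rests on very few plants. Untreated survival may then be substantial, and plants that would have lived anyway get credited to the spray. Here, sixty recent untreated plants have consistently died under your own conditions. The baseline is verified, so go ahead with the usual reading.

1. Put a ceiling on untreated survival. When all n plants die, the one-sided 95% upper limit is 1 − 0.05^(1/n). For sixty plants, that is about 5%.

2. Check that the current run agrees with the log. Both controls died, so nothing suggests that this freeze was unusually mild.

3. Test your conclusion at the ceiling. If each sprayed plant had only a 5% chance, you would usually see no survivors or one among ten. The binomial probability of seven or more, which a spreadsheet gives as 1 − BINOM.DIST(6, 10, 0.05, TRUE), is below one in a million. The conclusion holds comfortably.

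4. Score injury in both groups with the measures you chose before the run, such as internal stem browning. A plant can regrow and still be damaged, so keep any claim about injury separate from the claim about survival.

5. Report that the spray improved survival under this freezing program. List the treated plants, concurrent controls and logged controls separately, so that readers can see what the conclusion rests on.

There is no need to repeat the run just to enlarge the control group. Return to equal groups if you change the seed lot, plant age, chamber or program, or if untreated plants begin to survive, because the log would then no longer describe your experiment.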